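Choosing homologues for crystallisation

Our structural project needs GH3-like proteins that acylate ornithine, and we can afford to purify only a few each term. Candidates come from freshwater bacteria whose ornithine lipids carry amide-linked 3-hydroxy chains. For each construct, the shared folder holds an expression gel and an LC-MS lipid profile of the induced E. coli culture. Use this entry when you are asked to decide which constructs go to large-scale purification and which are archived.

1. **Keep constructs with blank profiles in contention.** Active enzymes can yield nothing detectable in living E. coli, so those profiles could eliminate your best target.
2. **Prepare crude extracts at about 1.5 mg/mL protein, including empty vector.** Lysis lets you control substrate supply.
3. **Test palmitate and the native hydroxy acid separately.** The hydroxy acid alone can make a good enzyme look nearly dead.
4. **Disperse each acid, because it dissolves poorly.** Dry 10 µL of 200 mM stock with 100 µL of 0.1% Triton X-100, then sonicate in Tris for 20 minutes.
5. **Supply ATP and magnesium, which adenylation requires.** Make up to 200 µL with 100 µL extract, 50 mM Tris (pH 8), 5–10 mM ATP, 10 mM MgCl₂ and ornithine (try 1 mM, which is unvalidated). Incubate at 30°C for 30–60 minutes.
6. **Analyse pooled Bligh–Dyer extracts by LC-MS.** Palmitoyl ornithine gives [M+H]⁺ 371.327. To exclude background, require no product with empty vector and a steep fall without ATP, magnesium or acid.
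7. **Shortlist from these results.** Label negatives as unresolved, because the conditions are based on one enzyme and others may need different chain lengths.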